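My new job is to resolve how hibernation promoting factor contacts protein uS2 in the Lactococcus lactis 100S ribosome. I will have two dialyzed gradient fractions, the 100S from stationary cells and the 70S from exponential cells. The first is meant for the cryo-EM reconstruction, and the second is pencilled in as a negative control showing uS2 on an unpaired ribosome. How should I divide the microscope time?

I should screen the 70S fraction before assigning it any role. In at least one strain of this bacterium, it is rich in dimers on grids, and can give about half as many usable ones per micrograph as stationary 100S material. My supposed negative could contain the very contact I am mapping.

I'll count a few hundred well-spaced ribosomes, accept only pairs attached through their 30S subunits, and check the attachment in 2D averages. If there are few, the control stands, with its background noted. If there are many, I need another, and I'll first try a strain missing the factor's C-terminal domain.

The rejected fraction could then feed the reconstruction, since its dimers are reported to share 2D and 3D classes with those from the 100S peak. I would classify both sets together and pool them only if they intermingle, picking manually if centering is poor or monomers linger.

That means more imaging and picking with no promise of sharper uS2 density. The 100S sample therefore gets the main session, and the 70S gets a screening slot first.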